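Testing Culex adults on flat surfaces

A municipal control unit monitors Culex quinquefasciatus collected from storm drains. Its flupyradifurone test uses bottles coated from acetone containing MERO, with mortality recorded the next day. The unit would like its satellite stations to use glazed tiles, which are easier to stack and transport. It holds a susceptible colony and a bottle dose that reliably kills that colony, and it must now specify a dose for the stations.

The natural first step is to scale the bottle dose by area. Although adequate for pyrethroids in plain acetone, this can make susceptible insects appear resistant to compounds that require MERO. Flupyradifurone may be around two hundred times weaker on tiles. The cause is unknown, and switching to glass tiles or adding dispersant should not be expected to help.

Establish the diluent before the dose. Begin with 2000 ppm MERO in acetone, and verify tolerance with adjuvant-only controls. Then expose the susceptible colony to fivefold steps from 500 to about 0.006 mg/m², calculating each dose as concentration times volume divided by area. Allow one hour of drying and 30 minutes of contact, and score at 24 hours.

Fill in the transition, and confirm nearly complete kill at the upper doses on separately coated batches. Adopt twice the LC99.9 provisionally, holding adjuvant, volume and timings constant.

The size of the loss in Culex is uncertain, so run susceptible insects and standard bottles beside field samples. Formal resistance reports should rely on the bottles.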